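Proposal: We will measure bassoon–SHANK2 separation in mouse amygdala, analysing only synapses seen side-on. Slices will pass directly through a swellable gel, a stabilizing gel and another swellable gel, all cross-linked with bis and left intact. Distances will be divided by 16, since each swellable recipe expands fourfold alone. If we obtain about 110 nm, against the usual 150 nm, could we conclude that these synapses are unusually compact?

Review: Tilted synapses can give falsely short distances, but the side-on criterion deals with that.

The weak point is assuming that components behave together as they do alone. When one is synthesized within another, residual reactive sites can bind them into a single, more constrained material.

Here, bonds between gels would probably lower the final swelling. A true expansion of 12-fold, divided by 16, would turn an ordinary 150 nm into about 110 nm. Compact synapses therefore wouldn't follow from this result. Measure expansion from tissue landmarks at each stage, which will also expose any shrinkage during the monomer soak.

The preparation should change too, since a corrected average cannot repair local distortion. A set bis-acrylamide gel still contains vinyl groups that can copolymerize with its successor. Exhaust them after the first and stabilizing gels by a 2.5-hour incubation at 37 °C in 0.2% APS and 0.2% TEMED, made in water without monomer. Give two 30-minute water washes each time, at 37 °C and then room temperature, and verify that the labels survive. Process adjacent slices with and without this quench, and interpret the separation only after comparing their distortion and applying each slice's own expansion factor.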